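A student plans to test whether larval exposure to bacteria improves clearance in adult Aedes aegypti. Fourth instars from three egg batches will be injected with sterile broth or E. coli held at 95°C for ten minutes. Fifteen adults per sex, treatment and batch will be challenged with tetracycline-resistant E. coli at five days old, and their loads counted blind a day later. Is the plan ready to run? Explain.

Model answer: The design substitutes dead material for an infection and looks for the consequence in a later life stage. Such a substitute can carry the right molecular signals without supplying them for the right length of time. If the host destroys it, any response that needs continuing input will decline.

The heated cells could be disposed of before or during pupation. The error would be towards a false negative, which neither replication nor blinding would expose.

In Anopheles gambiae, larval injection with heat-killed E. coli does little more than a sterile wound, yet live E. coli or undegradable microspheres cut adult loads by around 60–80%. The stimulus probably has to outlast metamorphosis. Whether Aedes behaves likewise needs checking, so the plan should be expanded before it runs.

The student should make live, tetracycline-sensitive E. coli the main treatment, piloting about 34,000 colony-forming units in 69 nL for larval survival. Alongside it belong untreated, broth, heated-cell and bead groups, the last receiving 1 µm carboxylate-modified microspheres at 0.2% solids. Challenged adults should be plated on tetracycline, and some unchallenged adults on permissive plates to measure carryover. If persistence matters in this species, live cells and beads should protect where heated cells fail.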